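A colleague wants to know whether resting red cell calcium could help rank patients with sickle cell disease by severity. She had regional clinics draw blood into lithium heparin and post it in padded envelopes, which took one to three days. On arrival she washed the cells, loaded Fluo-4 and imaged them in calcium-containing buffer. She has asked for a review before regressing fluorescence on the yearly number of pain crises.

The regression should wait, because these readings may partly rank postal delays. In warm heparin, red cells deplete their fuel and become leaky to calcium, raising the baseline. Warm EDTA also fails.

She should recollect into fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes and ship at 4°C, without freezing, alongside healthy blood. Chelation barely changes the signal once cells equilibrate in calcium-containing buffer, while cold and fuel can preserve it for about three days. Results differ between laboratories, so she should first compare fresh and stored portions from both patients and controls.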